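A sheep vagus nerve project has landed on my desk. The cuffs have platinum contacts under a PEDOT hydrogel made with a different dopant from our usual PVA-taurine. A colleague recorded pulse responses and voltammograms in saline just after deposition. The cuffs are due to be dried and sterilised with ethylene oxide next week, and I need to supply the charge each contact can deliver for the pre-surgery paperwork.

Will those readings still describe the cuffs when the pouches are opened? With PEDOT/PVA-taurine, I'd expect drying and ethylene oxide to reduce the charge injection limit, possibly with no early sign in the voltammogram. Even that rests on little evidence, and I can't assume this formulation behaves alike. It needs its own paired pulse measurements.

I'll reserve test cuffs, soak them for 24 hours in buffered saline and deliver balanced biphasic pulses of fixed width. The current I want is the one where the cathodic phase ends at −0.6 V versus Ag/AgCl after subtracting access voltage. That current times phase width is the charge per phase, and dividing by geometric area gives the injection limit.

The same cuffs then go through drying, sterilisation, aeration and full rehydration before an identical test, alongside controls that skip the gas. Per-cuff ratios of the contact averages will show any loss.

Whatever those ratios are, the paperwork gets the post-sterilisation value, marked as measured in saline. On the nerve, we'll check polarisation afresh at our stimulation pulse width.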